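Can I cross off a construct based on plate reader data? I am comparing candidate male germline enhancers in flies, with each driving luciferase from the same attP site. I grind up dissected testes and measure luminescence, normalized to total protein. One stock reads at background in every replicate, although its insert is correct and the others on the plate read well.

Stain intact testes from that stock for the germ cell marker Vasa, together with luciferase, before crossing it off. Include age-matched males from a luminous stock. Testes lacking germ cells still supply protein, so your normalization cannot distinguish a silent enhancer from a missing or altered germline. Neither can correct integration or good neighboring wells.

If Vasa looks normal and the reporter is absent, record no detectable activity. If Vasa is also gone while the control stains properly, record the construct as inconclusive, because it may have had no suitable cells in which to act.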